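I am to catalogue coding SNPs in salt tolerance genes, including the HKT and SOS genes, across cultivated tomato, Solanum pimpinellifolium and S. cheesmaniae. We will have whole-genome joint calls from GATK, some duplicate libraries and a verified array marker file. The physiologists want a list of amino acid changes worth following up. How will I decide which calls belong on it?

My first instinct is to recalibrate on the marker file as it stands. But in tomato that can pass roughly 25% more SNPs than a cleaned training set does, probably through additional false calls, and each false missense change could waste someone's month.

So I'll look up the markers genome-wide in our raw calls and strike out those showing QD < 2, FS > 60, MQ < 40 or SOR > 3. What remains becomes the training and truth resource, with prior=13, or 95%. I'll apply that model to the unfiltered SNPs at 99.9% sensitivity before extracting my genes.

Cleaning could conceivably favour easily mapped sites and lose the very wild alleles we want. I'll therefore make a second run that differs only in using the original file. Across the genome, I'll compare duplicate agreement at its extra SNPs and at shared SNPs with comparable frequency and missingness. A large, equally reproducible surplus earns Sanger checks of a few wild alleles, and inclusion if they are real. Failing that, I'll build the catalogue from the cleaned model.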